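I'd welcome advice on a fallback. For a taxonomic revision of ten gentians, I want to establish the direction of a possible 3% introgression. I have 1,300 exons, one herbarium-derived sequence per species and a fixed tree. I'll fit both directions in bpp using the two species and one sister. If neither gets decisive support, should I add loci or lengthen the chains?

Both options stay within one setup. More loci can tighten an interval and longer chains reduce computational noise, but dependence on the setup remains invisible. Brain researchers find that the network layer best matching an auditory region can replicate in new listeners yet change with the comparison metric, so recruiting more people is unlikely to help. Your extra loci are their extra listeners, and your triplet model is their metric. You might end up confidently printing an arrow that another analysis would erase.

When each species contributes one sequence, support for weak introgression can depend on both the species present and the other events modelled. Spend the time on all ten species, using random halves of your loci, and on sets of about five that include lineages with major gene flow. Fit both sizes with and without those events, computing a Bayes factor for each direction. Name a direction only if its factor stays above 100 throughout. If the verdicts disagree, describe the event as unresolved.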